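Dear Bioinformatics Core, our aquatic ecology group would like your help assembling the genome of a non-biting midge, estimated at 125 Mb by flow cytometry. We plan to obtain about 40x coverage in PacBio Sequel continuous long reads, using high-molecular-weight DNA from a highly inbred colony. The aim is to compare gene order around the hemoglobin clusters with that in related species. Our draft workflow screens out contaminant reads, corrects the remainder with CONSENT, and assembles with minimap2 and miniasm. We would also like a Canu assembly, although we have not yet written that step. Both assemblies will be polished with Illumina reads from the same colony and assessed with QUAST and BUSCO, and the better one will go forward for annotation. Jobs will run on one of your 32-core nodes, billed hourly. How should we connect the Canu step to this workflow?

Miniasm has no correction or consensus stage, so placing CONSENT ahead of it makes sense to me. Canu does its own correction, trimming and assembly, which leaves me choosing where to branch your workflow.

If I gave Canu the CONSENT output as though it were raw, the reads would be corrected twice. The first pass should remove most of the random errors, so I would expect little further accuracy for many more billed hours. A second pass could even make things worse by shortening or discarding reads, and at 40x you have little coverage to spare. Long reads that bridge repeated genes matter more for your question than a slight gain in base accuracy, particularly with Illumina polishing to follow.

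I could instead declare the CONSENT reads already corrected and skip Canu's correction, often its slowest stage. But would those reads meet the expectations of Canu's later stages? Its trimming and overlap settings are designed around the output of its own corrector. If CONSENT leaves more errors, or leaves them in patches, Canu might reject true overlaps and discard good sequence. At 40x, that risks a fragmented assembly with parts of the genome missing, which would defeat a comparison of gene order. A good miniasm result would not reassure me, because miniasm is built to tolerate noisy reads. I cannot say how much damage would occur, but correcting about 5 Gb of reads is a reasonable expense to avoid the risk.

I would branch immediately after contaminant screening. Give Canu the uncorrected reads in its raw PacBio mode with genomeSize=125m, and let it correct, trim and assemble them. CONSENT would feed only the miniasm branch, and the two routes would rejoin at Illumina polishing. Before choosing between them, compare each assembly's total length, and the amount in long contigs, with your 125 Mb estimate.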